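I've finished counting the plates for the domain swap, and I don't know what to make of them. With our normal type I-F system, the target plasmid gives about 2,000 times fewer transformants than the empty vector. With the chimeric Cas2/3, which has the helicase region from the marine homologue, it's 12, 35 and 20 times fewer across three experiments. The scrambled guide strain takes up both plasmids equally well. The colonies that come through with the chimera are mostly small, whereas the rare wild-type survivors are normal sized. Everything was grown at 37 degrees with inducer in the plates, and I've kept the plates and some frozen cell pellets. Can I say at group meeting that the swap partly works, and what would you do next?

Not yet. You can say that the chimera strain gives reproducible, guide-dependent interference of about 20-fold, against 2,000-fold for wild type. Show all three values and a plate photograph. But I-F Cascade alone can partly hinder a target plasmid, so a dead chimera might give the same result. The scrambled guide can't tell you, because it removes binding and degradation together.

The small colonies most likely reflect poor plasmid maintenance under antibiotic selection, which binding alone might also cause. The large wild-type survivors are probably escape mutants.

Next I'd repeat the assay alongside no Cas2/3, a helicase-dead chimera and a nuclease-dead chimera. Credit the chimera only with interference beyond the no Cas2/3 baseline. If it beats all three by clearly more than replicate scatter, you have good evidence that both activities contribute. Run a parallel set at 25 to 30 degrees, including wild type, since a marine helicase may be unstable at 37.

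Meanwhile, blot soluble and insoluble fractions from your pellets, if you have a tag or antibody. Little soluble chimera suggests a folding or expression problem. Normal levels with no rescue by cooling would make me try different swap junctions.

While the plates are fresh, grow about eight small colonies and a few wild-type survivors with inducer, without selecting for the target plasmid, then plate with and without that antibiotic. Greater plasmid loss than in the scrambled strain supports continuing interference, though not necessarily degradation. Where it stays stable, sequence the PAM, protospacer and array, then the cas genes.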